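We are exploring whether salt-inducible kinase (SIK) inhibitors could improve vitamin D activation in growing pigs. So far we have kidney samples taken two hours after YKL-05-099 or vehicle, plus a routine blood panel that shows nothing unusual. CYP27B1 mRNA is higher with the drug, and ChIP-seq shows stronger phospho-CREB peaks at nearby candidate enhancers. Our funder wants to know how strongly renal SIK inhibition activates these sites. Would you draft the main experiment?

Build the experiment around hormone measurements and a second compound. SIKs act downstream of parathyroid hormone (PTH), yet YKL-05-099 can raise PTH itself, with phospho-CREB gains rivaling those after injected hormone. Comparing drug with vehicle would credit all of that to renal SIKs. This explanation rests on correlative mouse evidence, and results differ between laboratories, so establish whether it applies to pigs.

1. Take blood before dosing and at 0.5, 1, 2, 3, 6 and 24 hours. Measure PTH, which activates CYP27B1, and FGF23, which suppresses it and may also rise. Your routine panel cannot substitute, because PTH can climb without an evident calcium or phosphate change.

2. Include matched vehicles, injected PTH, YKL-05-099 and an inhibitor with an unrelated scaffold. SK-124 is a good candidate, since it can recruit CRTC2 in mice without lifting PTH or phospho-CREB. Confirm from your sera that it leaves pig PTH alone.

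3. Pilot the harvest time for each treatment. As a starting guide from mouse kidney, expect PTH-driven phospho-CREB to peak near half an hour and be gone by an hour. Expect inhibitor effects on chromatin around one hour, and peak mRNA at three to six. A shared two-hour harvest could miss your positive control entirely.

4. Immunoprecipitate CRTC2 to report SIK inhibition and phospho-CREB to report upstream signaling. At each enhancer, calculate fold change = treated normalized read density / vehicle normalized read density. Look at the raw counts too, as sparse baselines exaggerate ratios.

5. Count responses to both inhibitors as probably on-target, and responses seen only with PTH and a PTH-raising drug as probably indirect. Trust the second inhibitor's negative result only if it recruited CRTC2.

6. Repeat with PTH or its receptor blocked, since potency or off-target differences could also separate the compounds. Indirect effects should disappear.

Give your funder the response that both inhibitors share and that survives blockade, specifying the doses and enhancers tested.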